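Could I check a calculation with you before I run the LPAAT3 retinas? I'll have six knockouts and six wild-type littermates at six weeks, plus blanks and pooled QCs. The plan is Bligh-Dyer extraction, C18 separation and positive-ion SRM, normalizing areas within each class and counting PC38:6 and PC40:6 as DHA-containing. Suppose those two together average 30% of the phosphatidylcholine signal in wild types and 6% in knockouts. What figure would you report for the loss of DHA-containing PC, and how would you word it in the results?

The arithmetic is (30 − 6)/30, an 80% relative reduction, or 24 percentage points. What it describes depends on what the transitions detect.

Positive-ion PC SRM normally records precursor mass and the m/z 184 headgroup, so it gives total carbons and double bonds without identifying chains. PC38:6 can be 18:2/20:4 as well as 16:0/22:6, and PC40:6 can be 18:1/22:5 as well as 18:0/22:6. Even with no DHA, some signal would remain. In wild-type retina the DHA forms dominate, but alternatives could account for more of the knockout remainder. If they contributed two points in each group, the decline would be 86%, so this probably makes 80% slightly conservative. Retention times and negative-ion fatty acyl fragments in both genotypes would settle it.

The pair also omits retinal DHA species such as PC44:12 and very-long-chain PCs, which need not fall equally and should be reported separately. Normalization makes the result a share of signal, but dilution alone would require total PC to rise fivefold, which is implausible. Shortened outer segments could contribute to the decline, so it describes whole-retina composition.

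The figure to report is about 80%, tied to the species measured: "PC38:6 and PC40:6, assigned as predominantly DHA-containing in wild-type retina, together fell from 30% to 6% of total PC signal in LPAAT3 knockouts, an 80% relative reduction (n = 6 per genotype)." This should not be presented as an absolute loss per retina, or as proof that the remaining 6% contains DHA.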